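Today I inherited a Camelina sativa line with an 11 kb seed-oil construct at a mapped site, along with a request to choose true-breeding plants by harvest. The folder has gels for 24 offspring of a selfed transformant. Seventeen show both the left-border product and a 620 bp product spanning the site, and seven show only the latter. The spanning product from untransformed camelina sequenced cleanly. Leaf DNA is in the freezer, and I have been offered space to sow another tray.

Before sowing more, I should ask what those bands are. With disomic inheritance, a third of carriers should be homozygous, and the chance of none in seventeen is (2/3)^17, about 0.1%.

Camelina is hexaploid. In untransformed DNA, the perfectly matched site can outcompete its homeologs, which would explain the clean read. In a homozygote, both target copies are too long to amplify, and my primers may make 620 bp from another subgenome. Neither wild-type DNA nor water tests that condition.

First I will align the three subgenome copies and any paralogs, checking that the primers end on distinguishing bases and that diagnostic differences lie between them. I will also try the right junction and record whether it amplifies.

The decisive job is to sequence the 620 bp band from the seventeen carriers themselves. I will compare each read with all three copies and with the genomic stretch of the border product. A target match supports hemizygosity. Consistent homeolog bases mean that I probably already have a homozygote.

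If I find homeolog reads, I will redesign with more 3' mismatches to the other copies, moving outward if necessary. The suspected homozygotes must lose the band while their hemizygous siblings keep it. One homozygote then becomes my standing negative control, and routine sequencing can stop.

If all seventeen reads are on target, my suspicion moves to the insertion, particularly if the right junction fails. A lethal deletion or rearrangement would be plausible, although the evidence for that explanation is thin. I would ask for another event and stop assuming Mendelian ratios for this one.

For the plant I finally hand over, I will run the border PCR on about sixteen unselected selfed seedlings. A normal hemizygote has a 99% chance of giving at least one negative, and a homozygote gives none. Marker resistance will not do, since a second insertion could supply it.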